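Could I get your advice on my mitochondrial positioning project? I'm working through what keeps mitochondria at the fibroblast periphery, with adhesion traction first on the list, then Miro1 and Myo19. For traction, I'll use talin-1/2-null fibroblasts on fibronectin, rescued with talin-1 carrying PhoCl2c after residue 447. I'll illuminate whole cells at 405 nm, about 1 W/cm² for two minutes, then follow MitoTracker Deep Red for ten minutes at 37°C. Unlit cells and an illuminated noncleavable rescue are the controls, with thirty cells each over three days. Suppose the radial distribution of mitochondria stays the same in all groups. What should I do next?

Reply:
An unchanged distribution would make it tempting to move straight to Miro1, so consider how else your three groups could end up alike. Compensation by talin-2 is excluded by the double knockout. MitoTracker Deep Red can disturb mitochondria at high loading, but it should report their positions adequately over ten minutes, and its excitation won't cleave PhoCl. The window is short, although motor-driven mitochondria can cover many micrometres in that time, so it is a reasonable test of rapid release.

The violet light deserves more thought. You are delivering about 120 J/cm² at a wavelength absorbed by mitochondrial flavins and haems, which risks slowing transport. Your noncleavable control would reveal light-induced redistribution, but mitochondria stalled in place would give the same radial profile as healthy ones. Fortunately, your movies should already show whether individual mitochondria keep moving as they do in unlit cells.

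The largest gap is that nothing you measure shows traction falling. Cutting after residue 447 should separate the integrin-binding head from the actin-binding rod, but photoconversion can be incomplete, and the fragments take time to part. Surviving talin may carry the load, with intact molecules replenishing adhesions. Both controls are expected to stay unchanged, so neither distinguishes an ineffective cut from a real lack of dependence. Indeed, if these cells lost most of their only talin, I would expect some edge retraction, and a perfectly undisturbed outline would make me more suspicious.

I would next measure traction in a small set of cleavable and noncleavable cells on fibronectin-coated bead gels, using the same illumination and ten-minute window. Alongside that, compare mitochondrial motility between lit and unlit cells in the existing movies. If force drops substantially and early while mitochondria remain mobile, conclude that traction isn't acutely required and proceed to Miro1. Otherwise, the illumination or construct needs fixing first. I can't say which outcome is likelier, but I'm quite sure the flat profiles alone wouldn't eliminate traction.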